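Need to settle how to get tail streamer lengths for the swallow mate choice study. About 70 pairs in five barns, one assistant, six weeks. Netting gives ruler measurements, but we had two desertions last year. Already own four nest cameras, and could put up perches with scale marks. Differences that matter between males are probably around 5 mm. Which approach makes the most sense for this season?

I'd net them and use a ruler. That is repeatable to about 1 mm, whereas tail angle and blurred tips on nest cameras could easily cost you the whole 5 mm. Four cameras would also struggle to cover 70 pairs.

1. Check when last year's desertions happened. If they followed capture at the nest or during laying, that is the first thing to change.
2. Net doorways at dawn, ideally before laying, and avoid cold, wet mornings. Two or three sessions per barn, at least ten days apart, will fit your six weeks.
3. Watch nets continuously and release birds within about 15 minutes, females first.
4. Have one person measure both streamers, noting broken tips, and remeasure 20 birds blind to check repeatability.
5. Colour ring everyone, then use the cameras to assign pairs and confirm that birds return. Agree beforehand to pause a barn if a nest is abandoned.

For pairs already laying, wait until the chicks are about a week old, when desertion is less likely.

Scaled perches are the better option for birds that dodge the net, or if desertions recur. Keep the camera square to the tail and the scale in the same plane. Compare video frames and measure the squarest, since a tail that looks flat in one still can be tilted enough to read short. Only use those lengths if they agree within about 2 mm on 15 to 20 birds you've also handled.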